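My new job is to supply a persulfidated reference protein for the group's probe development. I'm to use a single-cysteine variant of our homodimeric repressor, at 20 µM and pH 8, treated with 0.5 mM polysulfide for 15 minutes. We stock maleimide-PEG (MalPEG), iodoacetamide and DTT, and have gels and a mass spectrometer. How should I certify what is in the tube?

A MalPEG shift would be quickest, though I'd be certifying a derivative and assuming that making it changed just one thing. Molecules with other susceptible bonds don't always cooperate, and their altered forms can look entirely right. Chemists who couple amino esters into sulfamides with hot base can get the expected mass from a mixture of stereoisomers, probably because the base also pulls protons off the stereocentres.

My equivalent of that reassuring mass would be a PEGylated monomer that sheds its PEG in DTT. This repressor can give that pattern even when polysulfide has made it entirely a covalent dimer, probably because labeling opens a sulfur bridge. I could hand out a "persulfide standard" containing hardly any free persulfide, and good probes might be rejected for ignoring it.

The shift can vouch for incorporated sulfur, then, but the prior form has to come from an unlabeled aliquot. I'll run one beside aliquots given 2 mM MalPEG with and without subsequent excess DTT, using non-reducing SDS-PAGE and no boiling. I'll also look for the 89 Da gain of an iodoacetamide-trapped persulfide, remembering that MALDI can show monomer peaks from dimeric samples. A batch passes only if its unlabeled lane is monomeric too.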